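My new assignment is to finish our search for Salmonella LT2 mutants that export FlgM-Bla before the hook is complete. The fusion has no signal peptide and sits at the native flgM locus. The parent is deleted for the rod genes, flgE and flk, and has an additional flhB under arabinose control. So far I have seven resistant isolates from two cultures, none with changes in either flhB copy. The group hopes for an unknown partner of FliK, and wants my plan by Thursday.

I should delete fliP in all seven and see which stay resistant before calling any of them switch mutants. Covering flhB removes the frequent class, leaving room for secY (prl) mutants that pass the intact fusion through Sec. They could be about half of what I have. The evidence for that fraction is slim, but this test will give me my own figure.

For any that stay resistant, I will sequence secY and check for deletions splicing the flgA signal peptide onto the reporter. Transduction with markers near secY, flhBAE and fliE–fliR will give me a quick cross-check.

Two cultures are too few, since my isolates may be siblings. I will start twelve more, keep arabinose present, and plate around a billion cells apiece, expecting only about one mutant per billion. I will begin with bile-salt plates at 15 µg/mL ampicillin, after checking the parent on them. Replica plating should remove background growth. Colonies of every size will then go through the same fliP test.

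For isolates that need flagellar export, my first suspects are fliQ, fliP and fliR. A pore that works poorly can allow FliK to switch FlhB without any rod or hook. Slower FliK passage is the likely explanation, though it has not been measured directly. I will make a fliK deletion and, separately, a flk-restored version of each. Either change should shut off a pore mutant. If FliK proves dispensable, I will recheck for loss of FlhB's cleaved domain. If it is required, I must not conclude that a longer structure has grown. Our strain cannot yield rod mutants anyway.

I will then compare ampicillin minimum inhibitory concentrations for FlgE-Bla and FliK-Bla in rodless strains with and without each mutation. I expect mostly decreases, but an unchanged value will not clear the pore.

Should one substitution turn up in several cultures, I will test it for recessiveness and, if it is complemented, repeat the selection with that wild-type gene added.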